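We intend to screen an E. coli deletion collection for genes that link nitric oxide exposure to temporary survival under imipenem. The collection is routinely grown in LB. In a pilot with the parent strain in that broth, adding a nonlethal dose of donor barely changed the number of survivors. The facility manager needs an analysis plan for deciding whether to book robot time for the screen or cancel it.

Most people would first calculate screening power from the pilot and cancel because the effect is tiny. However, LB may suppress the very phenotype we need, apparently by letting cells maintain proton motive force under nitric oxide. The booking will depend on these steps.

1. Most importantly, we will retest the unchanged dose on exponential parent cultures grown in minimal salts with 0.4% glucose and in LB, matching aeration and density.

2. We will cross imipenem or no drug with vehicle, donor or a nonlethal uncoupler control, about 50 µM CCCP. Drug alone must kill strongly in each medium.

3. Our effect size will be log10(S with donor plus drug / S with drug), where S is final CFU / initial CFU.

4. We will compare rises in 1 µM DiSC3(5) fluorescence after 15 minutes of exposure, using buffers with matching energy sources and untreated and depolarized standards.

If minimal medium reveals depolarization and reproducible protection, we will screen there, excluding mutants unable to grow. Rescue by CCCP alone will postpone booking while we investigate donor dose, decay and detoxification. Growth will be logged because arrest remains an alternative explanation.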